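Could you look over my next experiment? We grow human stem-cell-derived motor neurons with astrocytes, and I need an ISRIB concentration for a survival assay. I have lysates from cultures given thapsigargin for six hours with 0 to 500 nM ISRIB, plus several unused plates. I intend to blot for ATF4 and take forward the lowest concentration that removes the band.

Your band will pool ATF4 from neurons and astrocytes, which may respond differently. In rat cortical neurons under 100 nM thapsigargin, 500 nM ISRIB can restore some translation yet barely lower ATF4, while suppressing it in non-neuronal cells. Chasing a blank lane could therefore make you reject an active dose. The evidence is sparse and inconsistent across labs, so test your human cells afresh.

1. Titrate thapsigargin, then compare vehicle, stress alone, stress with your ISRIB series, and stress with 2 µM GSK2606414. This PERK inhibitor shows whether ATF4 can be suppressed.
2. Confirm that your ISRIB blocks ATF4 in stressed HEK293 cells.
3. Stain ATF4 and MAP2 at about 6 and 24 hours, scoring neuronal and astrocyte nuclei separately.
4. At five hours, give sister wells 50 µM homopropargylglycine in methionine-free medium for 30 minutes. Detect it by click chemistry, with a cycloheximide control.
5. Express each readout as (stress − stress with drug)/(stress − vehicle).

Choose your concentration by the recovery of neuronal translation, even if ATF4 remains.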